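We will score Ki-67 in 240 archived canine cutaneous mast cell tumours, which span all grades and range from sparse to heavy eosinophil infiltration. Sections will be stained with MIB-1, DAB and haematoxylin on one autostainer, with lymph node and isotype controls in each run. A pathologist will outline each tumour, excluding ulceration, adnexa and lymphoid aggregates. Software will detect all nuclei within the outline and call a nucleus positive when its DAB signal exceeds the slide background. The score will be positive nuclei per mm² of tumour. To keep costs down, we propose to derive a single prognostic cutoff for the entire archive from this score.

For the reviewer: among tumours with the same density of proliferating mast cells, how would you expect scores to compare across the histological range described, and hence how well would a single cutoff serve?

The range of eosinophil infiltration matters here because DAB reports peroxidase activity from any source. Eosinophil granules are packed with their own peroxidase, which can survive fixation and may persist through antigen retrieval and a routine peroxide block. Those granules lie close around the nucleus and overlap it in a section. Software that detects every nucleus and asks only whether its DAB exceeds slide background could therefore count eosinophils as positive, perhaps counting separate lobes more than once.

Several other concerns are answered by the design. Eosinophils would dilute a percentage score, but this score is per unit area, so negative nuclei do not lower it. Excluding ulceration, adnexa and lymphoid aggregates removes the main concentrations of other proliferating cells, and one autostainer with lymph node controls should limit variation between runs. Archival age may weaken staining, but nothing described links it to infiltration.

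The outlines cannot remove eosinophils, however, because they are scattered among the tumour cells. Nor do the controls settle the matter. Lymph node usually contains few eosinophils, and an isotype control would reveal the problem only on tissue rich in them. Even then, it would not correct the counts.

Among tumours with the same density of proliferating mast cells, I would therefore expect heavily infiltrated ones to score higher. The relative error should be greatest in slowly proliferating tumours, where eosinophils could outnumber true positives. I am fairly confident of the direction, but unsure of the size, which depends on how much enzyme survives processing. A single cutoff would risk labelling indolent, eosinophil-rich tumours as aggressive, while raising it to accommodate them would miss aggressive tumours with few eosinophils.

I would not support a single cutoff from the score as defined. The applicants should switch to alkaline phosphatase detection with a red chromogen, which eosinophil peroxidase cannot develop. Before staining the archive, they should run isotype sections from a few heavily infiltrated tumours through the same software. If those counts are near zero, deriving one cutoff is reasonable.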